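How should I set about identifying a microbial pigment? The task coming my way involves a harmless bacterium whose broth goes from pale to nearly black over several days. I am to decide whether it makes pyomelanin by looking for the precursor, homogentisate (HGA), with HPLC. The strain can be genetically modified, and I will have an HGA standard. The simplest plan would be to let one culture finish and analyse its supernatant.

That plan could miss the compound. *Aeromonas media* WS, shaken in LB at 30°C, has most HGA at about one day and none detectable at two, yet darkens until day three. If my organism does likewise, a final sample would falsely argue against pyomelanin. So I need to begin collecting while the broth is still pale.

1. Every 6 to 12 h until full darkness, I'll clear a sample at 16,000 × g for 10 min and read it at 400 nm.
2. I'll immediately add 100 µL of glacial acetic acid per mL, centrifuge again and store it at −20°C.
3. I'll start with the first coloured sample and the final one, thawing them, diluting threefold in 10 mM acetic acid and filtering at 0.45 µm.
4. I'll inject 20 µL onto C18 (4.6 × 250 mm, 5 µm), using 90% 10 mM acetic acid and 10% methanol at 1 mL/min, with detection at 290 nm.
5. Alongside, I'll run the standard and a sample spiked before preparation, checking for m/z 167 by negative-ion mass spectrometry if I can.
6. HGA in the early tube alone means sampling early and finding the maximum in the stored series. HGA in the final tube means late sampling suffices for detection. Two negatives mean checking spike recovery and then running the rest.
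7. Before naming the pigment, I'll delete *hppD*, which encodes the HGA-forming enzyme, and restore it, to see whether HGA and colour leave and return together.

My benchmate, reading this, asks, "Does anybody actually know why it vanishes while the broth is still getting darker?"

The likeliest account is that HGA oxidizes fast and the products go on polymerizing, but that is an inference. Whatever removes it, I can't go back for a sample I never took, so my first tube goes into the freezer before any colour shows.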